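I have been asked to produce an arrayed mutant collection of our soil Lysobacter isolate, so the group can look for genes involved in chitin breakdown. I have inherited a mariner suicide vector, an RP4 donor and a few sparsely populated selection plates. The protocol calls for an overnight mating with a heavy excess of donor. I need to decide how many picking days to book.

My booking depends on colony supply, and that donor excess could be shrinking it. This vector has no entry exclusion, so donors can keep engaging a recipient until it dies. I will clone trbK into the transposon with expression signals that work in Lysobacter, letting each recipient shield itself once the DNA arrives. A copy left in the donor would be useless.

Protection in our isolate is untested, so I will mate old and new vectors side by side, counting survivors against a donor-free control. Mutants per mating will set the picking schedule.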